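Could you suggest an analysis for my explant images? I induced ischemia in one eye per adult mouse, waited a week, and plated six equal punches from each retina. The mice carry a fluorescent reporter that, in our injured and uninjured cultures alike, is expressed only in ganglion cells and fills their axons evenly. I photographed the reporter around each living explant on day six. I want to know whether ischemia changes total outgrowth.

The usual approach is to measure fluorescent area outside the explant, and its weakness is that any labeled cell contributes. With βIII-tubulin staining after ischemia, that includes some migrating glia, making GFAP co-staining and axon crossing counts necessary. Your reporter labels only ganglion cells in both conditions, so glia add no signal and area is suitable.

Code the files, exclude the tissue itself, and measure the surrounding reporter-positive area with one threshold. Average the attached punches from each retina, then compare the two eyes within each mouse.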